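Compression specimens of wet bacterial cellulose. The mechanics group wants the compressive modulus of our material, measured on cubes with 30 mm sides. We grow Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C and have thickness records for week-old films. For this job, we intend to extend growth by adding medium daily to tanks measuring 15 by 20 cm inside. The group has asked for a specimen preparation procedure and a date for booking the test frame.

The modulus describes a solid cube only if the cube is one bonded piece. A floating pellicle grows heavier until even a 1 mm feed can cover it, whereupon another forms overhead. The resulting pile may reach the right height yet slide apart under load. Prevent this when you set up the tank.

1. Select woven stainless steel mesh with roughly 1 mm apertures, and sterilise it. The hold comes from cellulose growing into the holes. Mesh near 0.2 mm looks easier to peel, but the pellicle only lies on it. Mesh of 2 mm embeds so firmly that you lose more of the slab.
2. Suspend the mesh from the rim so that it is level and cannot shift. Bring the inoculated medium just up to it, because the first pellicle must develop inside the openings.
3. Wait for that pellicle, then deliver about 1 mm of medium onto it each day. The dose in millilitres is 0.1 times the internal area in square centimetres, so these tanks take 30 mL. Do not raise the mesh, since the slab builds upward from it.
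4. Log thickness daily to refine the booking date. At a little less than 1 mm per day, 30 mm plus a trimming margin needs about six weeks of feeding. Leave headspace for that growth, and add time for establishment and washing.
5. Look for liquid between layers, which warns of separation. Inspect the attachment first, and cut back the feed if pooling persists.
6. Peel off the slab, wash it and slice it from top to bottom. Accept laminations that stay joined, and reject material that slips apart, because its response would partly reflect loose interfaces.
7. Cut cubes from accepted slabs and keep them wet, since drying changes their stiffness.

The aperture and feed depth are working values. With another strain or medium, try values on both sides and score attachment, separation and residue on the mesh.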